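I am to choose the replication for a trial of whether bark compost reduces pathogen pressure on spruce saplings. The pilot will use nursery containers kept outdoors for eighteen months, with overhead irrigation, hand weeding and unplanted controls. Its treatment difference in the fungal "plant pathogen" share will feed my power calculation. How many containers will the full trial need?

My calculation would inherit an effect size from a catch-all category. Such categories exaggerate the component they are taken to represent, because everything else caught is counted with it. Weighing a calcium precipitate from seaweed overstates alginate in just this way, since other solids are in the pellet.

My other solids would be fungi attacking liverworts or mosses, both common in irrigated containers. If compost suppresses those, I could get a large pilot effect, order too few containers, and miss a modest change in spruce pathogens.

That is only a suspicion for spruce. In grass pots, however, one probable moss parasite can carry most of an effect. Weeding leaves its host, and unplanted controls differ too much to identify that host.

I won't fix a number yet. I will record moss and liverwort cover, break down the pilot difference by taxon, and check the leaders' hosts. Then I will refit without the dominant taxon and any specialists on other plants, compare the estimates, and size the trial using the between-container variance in the share of plausible spruce pathogens and the smallest change worth detecting.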